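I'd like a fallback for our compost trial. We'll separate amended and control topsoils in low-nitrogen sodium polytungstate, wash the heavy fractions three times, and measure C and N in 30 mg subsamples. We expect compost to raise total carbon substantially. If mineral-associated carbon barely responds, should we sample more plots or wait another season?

Before doing either, consider that you will see only what survives a cleanup. If the survival rate differs between treatments, a real effect can shrink or disappear. Lung toxicologists face a related problem: a very damaging fibre can yield only modest numbers of immune cells in a lung rinse, possibly because congested tissue keeps them. They therefore examine unrinsed lungs too.

You keep the solid and they keep the liquid, but you also need an unrinsed view. Carbon-rich soils tend to shed more into the washings, so I'd suspect your compost plots of losing more, and you might dismiss a treatment that works.

Repeated washing releases organic matter from heavy fractions separated in sodium salts. Allow for roughly a tenth of all soil carbon disappearing in three washes. Your fallback, and really your better first choice, is to separate both treatments without those washes. Analyse the powder to make sure it supplies no C or N. Draw off the liquid, dry the pellet to constant mass at about 50 °C, and grind it completely before subsampling. Use its mass with the salt included when calculating pools. If washing masked a gain, these samples should show it.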